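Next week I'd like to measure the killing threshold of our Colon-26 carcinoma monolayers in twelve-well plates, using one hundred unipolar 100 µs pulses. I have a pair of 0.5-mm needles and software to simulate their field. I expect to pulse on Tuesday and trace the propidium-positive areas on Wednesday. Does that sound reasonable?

Propidium lesions in carcinoma monolayers top out 2–4 hours after pulsing, then shrink or remain level, so Wednesday's tracing could overstate your threshold. Your pulses will also generate plenty of gas on a 0.5-mm cathode. This isn't consistent across labs, so watch your strongest train for bubbles and save replicate wells for Wednesday to compare borders. For the main measurement, switch to a 1.2-mm cathode, update the simulation, and stain on Tuesday, three hours after treatment. Report your voltage multiplied by the simulated 1 V field at the border.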